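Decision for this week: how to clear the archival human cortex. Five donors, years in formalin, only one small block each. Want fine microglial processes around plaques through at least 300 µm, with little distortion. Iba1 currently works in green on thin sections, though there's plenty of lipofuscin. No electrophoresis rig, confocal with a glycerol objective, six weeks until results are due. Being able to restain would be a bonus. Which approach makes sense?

I would use Triton permeabilisation of 350 to 400 µm vibratome slices, followed by aqueous index matching, and move Iba1 to Alexa Fluor 647. This suits your objective, limits distortion and leaves restaining possible. After years in formalin, masked epitopes and autofluorescence will probably trouble you more than transparency.

Start without SDS delipidation, which can abolish Iba1 staining. Such heavily fixed tissue generally needs no hydrogel. Permeabilise for two days in PBS with 0.2% Triton, then use your established retrieval or pH 6 citrate at 80°C for 30 minutes.

Lipofuscin is weaker in far red but still visible, so photobleach before staining under a bright white LED for two to three days, in PBS with azide at 4°C. Block overnight, then allow five to seven days in Iba1 at about twice your usual concentration and three days in secondary at 1:300, washing for a day after each. Methoxy-X04 labels fibrillar plaques if you have a 405 nm laser, though diffuse deposits need an amyloid antibody. Leave green empty to identify remaining lipofuscin.

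Step into roughly 65% thiodiethanol in PBS, adjusting to your objective's index near 1.45, and mount with spacers. Check that the working distance exceeds 300 µm, then start with 0.15 µm pixels and 0.5 µm steps.

Spend the first 18 days or so piloting the shorter timings on a few slices from your largest block. Pretreat just one for three days with 4% SDS in 200 mM borate, pH 8.5, shaking at 37°C, then change its Triton buffer several times, because residual SDS spoils staining. Adopt delipidation only if you need the extra depth and that slice retains continuous processes throughout. Photograph slices before and after to measure distortion, then run all five donors together.

Solvent clearing with iDISCO gives better transparency but shrinks tissue and mismatches your objective, while SHIELD is worth adding if repeated stripping becomes essential. Image Iba1 before any SDS stripping. Reserve some 100 µm sections from every donor now as your deadline fallback.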